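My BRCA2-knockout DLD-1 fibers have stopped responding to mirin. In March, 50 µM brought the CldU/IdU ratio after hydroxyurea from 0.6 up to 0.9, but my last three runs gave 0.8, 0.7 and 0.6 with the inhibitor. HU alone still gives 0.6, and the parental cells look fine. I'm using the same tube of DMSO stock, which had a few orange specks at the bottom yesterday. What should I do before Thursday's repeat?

Your mirin stock has most likely gone off. Orange specks suggest precipitated compound, and a steadily fading rescue with unchanged controls fits a falling dose. DMSO absorbs water each time the tube is opened, which lowers solubility.

Make a fresh 50 mM stock (11 mg/mL) in newly opened anhydrous DMSO, ordering or borrowing powder today if necessary. Freeze single-use aliquots protected from light. On Thursday, check that the aliquot is clear, dilute it 1:1,000 into warm medium, and mix immediately. Keep your March timing, with mirin present throughout HU, and check the wells for crystals.

Run HU alone, HU with fresh mirin, and HU with the old stock, matching the DMSO. A return to about 0.9 with only the fresh stock settles it. If you can't get powder, warming the old tube to 37°C and vortexing may redissolve it, but I wouldn't trust that dose for publication.

If available, include 100 µM PFM39 as an independent MRE11 exonuclease inhibitor. Rescue by PFM39 alone points to your mirin powder. If neither works, thaw an early vial of the knockout and confirm MRE11 dependence with siRNA. Flag any other recent experiments that used the old tube, too.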